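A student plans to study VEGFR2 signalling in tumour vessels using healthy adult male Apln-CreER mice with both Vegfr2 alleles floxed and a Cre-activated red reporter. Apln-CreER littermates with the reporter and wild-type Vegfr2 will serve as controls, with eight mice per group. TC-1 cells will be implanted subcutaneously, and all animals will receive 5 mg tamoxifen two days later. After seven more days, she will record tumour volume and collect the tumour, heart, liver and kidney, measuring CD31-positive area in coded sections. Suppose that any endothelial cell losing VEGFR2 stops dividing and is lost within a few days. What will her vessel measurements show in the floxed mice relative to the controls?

It helps to follow which cells actually lose the receptor. Tamoxifen reaches every organ, but deletion requires CreER, and so occurs in cells expressing Apln during the few days that the drug persists. In a healthy adult, these are mainly the sprouting endothelial cells recruited by the tumour. Once both alleles are cut and the remaining receptor turns over, those cells stop dividing and disappear, taking their CD31 and their future descendants with them.

The first thing I would weigh is deletion in normal organs, since capillaries there can also depend on VEGFR2. Quiescent adult endothelium expresses little Apln, however. Scattered cells may recombine, particularly in the heart, but a measurable deficit would need roughly a tenth or more of the endothelium to be lost without replacement, which is unlikely from one pulse. Apln is X-linked, so these knock-in males lack apelin, but that applies equally to the controls, as do tamoxifen and Cre exposure.

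The second is escape within the tumour. Cells that retain an allele, or begin sprouting after tamoxifen clears, can rebuild vessels. A 5 mg dose should remain active for several days of early vessel ingrowth, though, leaving little time for complete recovery by day nine. Escape should soften the deficit without erasing it. Also, a poorly supplied tumour grows less, so CD31 area as a fraction of the section may understate the total loss of vessels.

She should see lower CD31-positive area in the floxed tumours, probably with smaller volumes, while heart, liver and kidney look essentially the same as in controls. The tumour reduction will be partial, and red endothelium should be depleted more sharply than total CD31, because the surviving vessels will consist largely of cells that escaped deletion.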